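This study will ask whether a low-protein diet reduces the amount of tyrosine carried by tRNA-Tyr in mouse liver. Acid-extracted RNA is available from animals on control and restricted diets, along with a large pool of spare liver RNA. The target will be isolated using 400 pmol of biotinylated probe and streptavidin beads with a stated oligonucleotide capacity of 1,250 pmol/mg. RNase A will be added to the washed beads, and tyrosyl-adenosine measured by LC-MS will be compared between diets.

**Bead mass.** The provisional amount will be 1.25 × probe ÷ stated capacity, or 0.4 mg. No further allowance will be added. Beads beyond those needed for the probe contribute little capture and can sharply reduce what a small digest yields, so a twofold excess may sacrifice most of the signal. Impaired digestion is suspected but unproven. A standard added afterward cannot correct this loss.

**Pilot.** Because the effect is not established across bead types or tRNAs, pooled RNA will be assayed at 0.2, 0.4 and 0.8 mg, each in triplicate. We will select the lowest mass whose normalized signal approaches the maximum. If sensitivity is inadequate, we will first increase RNA, expecting a useful but possibly less than proportional gain. Should lower-capacity beads have to be substituted, we will test less probe before accepting a bulkier pellet. Bead mass and RNA input will then be fixed for all animals.

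**Processing.** Unless the pilot changes the input, 250 µg of RNA will be hybridized with probe in 500 µl of 2× SSC at pH 4.8 (50°C, one hour). Samples will be cooled, captured and washed in the same buffer. Beads resuspended in 10 µl of buffer will receive 11 µl of RNase A at 1.5 U/µl in 200 mM sodium acetate. Digestion will run for ten minutes at room temperature and end with 2.2 µl of 50% trichloroacetic acid. Following centrifugation, a constant aliquot will receive a constant amount of leucine-enkephalin. The remaining supernatant will be measured to account for retained wash buffer.

**Outcome.** Each animal's value will be (2′ area + 3′ area) ÷ standard area × (total supernatant volume ÷ aliquot volume). We will report the ratio between diets with its confidence interval.

**Acceptance.** Controls omitting RNase or using an unrelated probe must show no product. Any sample processed with a different bead mass or RNA input will be repeated, since its altered yield could pass for a dietary effect.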